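A system that exchanges material with its surroundings can erase a disturbance while an experiment is still running. Low antibiotic doses shift the bacteria in fish-tank water, yet soon after dosing ends the community can look untreated, possibly because the water is continually replaced. In any such system, an effect's apparent size depends on when it is sampled.

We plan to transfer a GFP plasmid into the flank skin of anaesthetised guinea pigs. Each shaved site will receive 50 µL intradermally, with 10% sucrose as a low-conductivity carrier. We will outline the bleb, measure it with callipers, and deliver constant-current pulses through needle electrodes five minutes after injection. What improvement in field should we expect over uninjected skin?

This plan leaves a local change open to its surroundings, which tend to even it out. The bleb resembles the tank, its low conductance the altered community, and the pulse a sample taken after flushing. Suspect a smaller gain than the fresh carrier would give, and possibly none.

Mouse muscle loses about 40% of its sucrose-induced conductance drop within a minute and the remainder by five, probably as ions arrive and fluid spreads. Expression falls by about half after just a minute's wait. Skin may differ, so establish its timing:

1. Measure baseline conductance and arm the stimulator, allowing about twice the baseline voltage.
2. Pulse separate sites after zero, one and five minutes.
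3. Compare expression, and estimate field gain as baseline conductance divided by conductance during the pulse.
4. Unless waiting proves harmless, pulse immediately and measure the bleb afterwards.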